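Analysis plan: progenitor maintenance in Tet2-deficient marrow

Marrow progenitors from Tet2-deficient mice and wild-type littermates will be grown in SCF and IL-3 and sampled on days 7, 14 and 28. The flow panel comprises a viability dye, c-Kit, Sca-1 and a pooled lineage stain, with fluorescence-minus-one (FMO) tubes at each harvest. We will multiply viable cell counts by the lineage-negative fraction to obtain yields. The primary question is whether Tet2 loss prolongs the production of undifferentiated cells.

Mast cells accumulate in these cultures and bind antibodies nonspecifically. FMO gates would count many as lineage-positive, so unequal mast cell growth could distort the genotype comparison. For each genotype and day, we will therefore stain the complete panel with lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. All tubes will receive titrated heparin with Fc block beforehand to suppress binding. The boundary will sit above the isotype tube's dim population, provisionally at its 99.5th percentile, provided fresh marrow positives clear it. We will add FcεRIα and calculate yields from lineage-negative, FcεRIα-negative cells.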